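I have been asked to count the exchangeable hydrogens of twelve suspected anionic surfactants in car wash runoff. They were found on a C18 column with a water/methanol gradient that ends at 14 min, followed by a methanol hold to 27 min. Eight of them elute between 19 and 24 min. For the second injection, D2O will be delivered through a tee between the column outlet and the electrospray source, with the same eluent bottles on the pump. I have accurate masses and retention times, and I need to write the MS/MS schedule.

I will centre every window on the retention time I already have, including those of the eight late peaks.

Late surfactants do need special care when the separation itself runs in D2O/MeOD. Compounds with a polar head and a long apolar tail can then leave the methanol hold and appear up to about 10 min earlier, so their windows must open before the gradient ends. Here, though, the D2O enters after the column. The separation takes place in ordinary water and methanol, and the deuterium cannot affect retention. Wider windows would only make more precursors compete for scan time.

That leaves a routine job.

1. I will start with about ±0.4 min around each known time, allowing more where a peak is broad.
2. I will inject standards, including a late surfactant, with the tee flowing. That will show any small delay from the plumbing, and I can adjust the windows to suit.
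3. I will calculate precursors for each plausible number n of hydrogens on O, N or S. Relative to the normal ions, [M−D]⁻ gains (n−1) × 1.00628 and [M+D]⁺ gains (n+1) × 1.00628. An acid with just one such hydrogen therefore keeps its mass in negative mode.
4. Because ordinary solvent is still present, exchange may be incomplete. I will add the partly exchanged masses to the inclusion list and use the standards to see how far exchange goes.
5. I will isolate about 1 m/z and inspect the accurate masses, since a carbon-13 peak lies only 0.0029 Da below a single deuterium shift.
6. I will confirm each pair by retention time, accurate mass and corresponding fragments. The count will come from the precursor, because fragments can pick up deuterium in the collision cell.

The existing retention times can go straight into the schedule.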